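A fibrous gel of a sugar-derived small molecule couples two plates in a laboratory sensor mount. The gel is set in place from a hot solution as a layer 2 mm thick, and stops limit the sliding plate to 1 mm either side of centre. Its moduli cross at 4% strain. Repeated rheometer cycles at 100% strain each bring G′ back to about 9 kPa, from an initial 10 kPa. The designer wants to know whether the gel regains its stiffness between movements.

Start with what a recovery measurement records. At small strain, G′ reflects the connected fibre network. Moderate yielding probably separates that network into largely intact pieces that can reconnect, whereas severe strain breaks fibres that cannot readily rebuild. Both states give G″ above G′, so flow alone cannot distinguish them.

It follows that recovery depends on amplitude, and that the test must cover the strain met in use. For a gel spread into a film, stopping at 100% can greatly overstate healing, and testing should extend to roughly 700%, a provisional upper limit.

Now derive the strain in this mount. For displacement x across thickness h,

γ = 100 × x/h = 100 × 1/2 = 50%.

The stops enforce that maximum, and setting the gel in place avoids shear during filling. The existing 100% test therefore covers its service conditions, and the usual calculation applies:

Recovery = 100 × recovered G′/initial G′ = 100 × 9/10 = 90%.

Report about 90% recovery after 100% strain, stating the shear and rest durations. Given comparable rests, the gel should regain most of its stiffness between movements.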